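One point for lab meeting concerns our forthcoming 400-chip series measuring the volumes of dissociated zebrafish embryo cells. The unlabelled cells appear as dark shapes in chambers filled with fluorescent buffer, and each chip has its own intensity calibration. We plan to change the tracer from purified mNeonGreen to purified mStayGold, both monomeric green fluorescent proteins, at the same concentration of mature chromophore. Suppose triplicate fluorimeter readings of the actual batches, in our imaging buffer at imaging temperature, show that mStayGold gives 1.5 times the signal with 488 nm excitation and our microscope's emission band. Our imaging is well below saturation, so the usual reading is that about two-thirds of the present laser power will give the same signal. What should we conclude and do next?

The proposed power is 1/1.5, or about 67% of the present setting. Whether that holds depends on whether anything changes the relative output of the two proteins between the cuvette and the camera.

The batches enter the chip in the same buffer and at the same temperature as in the fluorimeter. Differences in maturation cannot shift the ratio, because mature chromophore was matched, and any effects of pH or salt are already in the readings. Differences in spectral shape would undermine a comparison of catalogue brightness values, but this one used 488 nm excitation and the microscope's own emission band.

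Inside the chamber, some protein may stick to the walls or meet the cells. Both tracers are monomeric barrels of similar size, far too large to cross an intact membrane, so they should be excluded from essentially the same volume. Their surface charges could differ, but nothing stated suggests troublesome adsorption, and a modest loss from solution would only alter the intensity per unit height, which each chip's calibration measures. The cells are unlabelled, so there is no expression or fusion behaviour to consider.

Under the laser, a brighter protein might fall short if it saturated or bleached more readily. Saturation is excluded by the stated conditions, so emission should scale linearly with power. Bleaching is an unlikely objection, since mStayGold is known for high photostability, a property of that protein that these readings do not themselves show. It will also receive less light.

At the camera, 1.5 times the output at two-thirds of the excitation gives the same photon count, and hence about the same shot noise. Cellular autofluorescence should fall with the power, which slightly helps. Volume comes from the missing fluorescence relative to the chip's calibration, so a small error in the brightness ratio would not carry through as a volume bias.

The usual reading is very likely correct. The series should go ahead with mStayGold at about two-thirds of the present laser power, with the existing exposure and per-chip calibration unchanged.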